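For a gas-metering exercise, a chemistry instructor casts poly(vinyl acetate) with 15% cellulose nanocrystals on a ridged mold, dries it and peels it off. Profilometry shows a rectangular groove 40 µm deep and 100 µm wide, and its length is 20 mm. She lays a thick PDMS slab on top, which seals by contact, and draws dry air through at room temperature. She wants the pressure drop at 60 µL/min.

This film is sealed by contact and stays dry and cool. Cast channels of this composite lose much of their depth when they are soaked and thermally bonded, which is when pressing on the mold is needed. Here the film remains stiff, so the profilometer depth is the working height.

Begin with steady laminar flow between plates separated by h. Balancing pressure against viscous shear, with no slip at the walls, gives the velocity at height y:

u(y) = ΔP·y(h − y)/(2μL).

Here μ is viscosity and L is length. Integrating over the height and multiplying by the width w gives the flow rate Q = wh³ΔP/(12μL). Sidewall drag reduces this by approximately the factor (1 − 0.63h/w), so

ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)].

Insert μ = 1.8 × 10⁻⁵ Pa·s, L = 0.020 m, Q = 1.0 × 10⁻⁹ m³/s, w = 100 µm and h = 40 µm. The result is about 0.9 kPa. That is under 1% of atmospheric pressure, so treating the air as incompressible is reasonable. She can use the film as cast.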